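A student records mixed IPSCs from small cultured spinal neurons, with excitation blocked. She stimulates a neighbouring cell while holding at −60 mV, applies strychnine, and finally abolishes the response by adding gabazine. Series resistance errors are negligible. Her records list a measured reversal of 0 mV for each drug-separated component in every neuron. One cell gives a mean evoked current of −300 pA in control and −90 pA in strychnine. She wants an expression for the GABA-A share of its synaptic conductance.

Begin with how the signal arises. Each receptor population passes a current equal to its conductance multiplied by its driving force, and under voltage clamp the currents add:

I_control = g_GABA(V − E_GABA) + g_gly(V − E_gly).

A selective, complete strychnine block removes the second term. The gabazine result identifies what is left, so:

I_GABA = I_strychnine, and I_gly = I_control − I_strychnine.

Dividing one component by the other gives:

I_GABA/I_gly = (g_GABA/g_gly) × (V − E_GABA)/(V − E_gly).

Everything turns on the last factor. Sharing chloride as a charge carrier does not ensure that it equals one. In some dialysed neurons, the reversals lie 10–15 mV apart and as far as about 30 mV negative to the chloride prediction. Holding near one then conceals that component, and one must trace each current across voltages and compare slopes. Support for this comes from few cells and is inconsistent across laboratories, so the test is to measure both reversals in one's own preparation.

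The student has those measurements, and both are 0 mV. The factor is therefore (−60 − 0)/(−60 − 0) = 1, and the usual expression follows:

g_GABA/(g_GABA + g_gly) = I_strychnine/I_control.

To apply it, she subtracts the baseline from each trace, averages both over an identical window, and divides. For this cell, the share is −90/−300 = 0.30.

Converting to conductances confirms the arithmetic. The GABA-A conductance is −90 pA/−60 mV = 1.5 nS, and the glycine conductance is −210 pA/−60 mV = 3.5 nS. GABA thus supplies 1.5 of the total 5 nS.

She should repeat the division for each neuron and report the shares with her stimulus and window, since the two responses have different time courses. Her single holding potential is sufficient.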